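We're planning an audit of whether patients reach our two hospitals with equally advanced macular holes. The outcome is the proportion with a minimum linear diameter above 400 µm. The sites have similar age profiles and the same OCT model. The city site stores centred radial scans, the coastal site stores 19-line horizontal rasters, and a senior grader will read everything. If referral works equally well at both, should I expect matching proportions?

No, because your groups differ in how the object is sectioned as well as in where they live. When shapes are longer one way than another, a method confined to one direction returns smaller sizes than a method that tries many. Any threshold then converts that shortfall into a difference in counts.

The coastal hospital has the confined method, so it should show fewer large holes even with identical patients. You might go looking for a referral delay in the city that doesn't exist.

The measurement is properly the narrowest gap in a hole's widest meridian. About three times out of four that meridian isn't horizontal, and rasters like yours read some 45 to 50 µm low, whoever grades them. Coastal holes between about 360 and 400 µm are more likely large than medium.

Scan a series of eyes both ways, take the mean radial-minus-horizontal difference, and see whether it varies with size. Apply that offset to the coastal readings only. Report raw values, scan mode and probable groups together, and treat the adjusted comparison as approximate.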